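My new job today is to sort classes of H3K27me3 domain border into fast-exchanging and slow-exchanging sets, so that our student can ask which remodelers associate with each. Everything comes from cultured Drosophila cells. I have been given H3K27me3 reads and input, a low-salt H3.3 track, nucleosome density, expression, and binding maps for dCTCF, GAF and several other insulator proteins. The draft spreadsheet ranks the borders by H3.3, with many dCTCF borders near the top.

An H3.3 track arises from two things: how often that variant is chosen during deposition, and how long it remains afterward. Frequent replacement usually brings in more H3.3, hence the genome-wide correlation. But a rarely replaced nucleosome that favors H3.3 might score highly too. That mechanism is untested, yet the mismatch matters here, because metabolic labeling dips beneath the H3.3 peak at dCTCF borders. This spreadsheet would probably put a slow class into the fast set, and every remodeler association would inherit the error.

So I need new-histone labeling, such as CATCH-IT, from the same cell type before I assign any speeds.

First I will fix the coordinates. With input-normalized H3K27me3 in 200 bp bins, I calculate T = (L − R)/√min(L, R), keeping the two flanking means, L and R, above zero with a floor. Flanks of 4 kb give me candidates, and randomly resampled bins give me the cutoff. Within each candidate I take the bin with the greatest |T(4 kb) × T(600 bp)|.

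Next I flip the borders so that euchromatin is always on the right, checking that expression and active marks agree. I then group them by proteins within 1 kb, since a pooled average could hide opposing trends. Each protein's sites away from borders stay in as a reference.

For every group I overlay H3.3, labeling and density. I expect the H3.3 maximum about 200–600 bp right of the transition. Whether labeling there lies above or below its flanks determines the assignment. GAF sites ought to rise in both tracks. Before calling a group slow, I check that its dip remains once occupancy is accounted for.

I will hand over class assignments only, since the supporting evidence is averaged and comes from one fly line. If no labeling is available, the column will be headed "H3.3 enrichment," with a note that dCTCF borders probably have locally lower turnover.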